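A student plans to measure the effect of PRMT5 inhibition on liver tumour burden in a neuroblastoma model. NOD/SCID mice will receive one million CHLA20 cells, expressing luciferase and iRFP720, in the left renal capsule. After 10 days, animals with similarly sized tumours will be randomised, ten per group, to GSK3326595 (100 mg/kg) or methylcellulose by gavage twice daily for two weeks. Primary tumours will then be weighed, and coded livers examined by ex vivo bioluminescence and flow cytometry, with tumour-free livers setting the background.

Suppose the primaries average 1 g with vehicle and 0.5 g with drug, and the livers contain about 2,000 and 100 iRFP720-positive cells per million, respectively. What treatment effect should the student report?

The student should report that GSK3326595 reduced liver tumour burden about 20-fold, or 95%, measured as iRFP720-positive cells per million, while reducing primary tumour weight by about 50%.

The liver ratio is 100/2,000, or 0.05, and the primary ratio is 0.5/1, or 0.5. Randomising animals with similarly sized tumours supports attributing these differences to treatment. Coding the livers guards against biased analysis, and tumour-free livers establish what counts as a positive cell.

It is natural to wonder whether the livers contain fewer tumour cells simply because smaller primaries shed fewer. If liver burden were roughly proportional to primary mass, halving the primary would lower the count from 2,000 to about 1,000 per million. The observed count is ten times lower than that. Expressed per gram of primary tumour, the values are 2,000 with vehicle and 200 with drug. Proportionality is only an approximation, but the liver effect is clearly much larger than the effect on the primary, and the reduction in burden is a real treatment effect by either route.

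The report should give both effects with confidence intervals calculated from the ten mice per group, alongside the bioluminescence as a second measure of liver burden. These endpoint measurements combine dissemination, survival and growth in the liver, so the appropriate wording is that treatment markedly reduced liver metastatic burden in this model.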